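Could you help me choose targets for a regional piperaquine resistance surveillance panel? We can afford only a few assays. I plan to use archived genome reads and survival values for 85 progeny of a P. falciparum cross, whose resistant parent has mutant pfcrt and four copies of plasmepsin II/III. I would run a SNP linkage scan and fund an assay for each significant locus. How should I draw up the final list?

Don't let that scan remove plasmepsin II/III from your list. Additional copies reduce piperaquine sensitivity in parasites with resistant pfcrt, but a scan can return pfcrt alone. One likely reason is that progeny often carry the resistant parent's neighboring SNPs with fewer than its four copies.

Before ranking targets, give each of the 85 progeny a copy estimate, calculated as coverage across the repeat divided by coverage of its single-copy flanks. Cross-tabulate the estimates with pfcrt allele so that you know which combinations are scarce. Then regress survival on copies separately for each allele, with confidence intervals. If the archive includes a second drug readout, fit it on its own, since the association may appear in a different background.

Use those slopes to describe what the array adds in your cross. A wide interval from a handful of multicopy progeny is no reason to discard a known contributor. Budget for pfcrt genotyping and a direct plasmepsin II/III copy assay, such as qPCR, and use the scan to fill the remaining places.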